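A result can look dependable simply because every check leaves the same influential choice untouched.

Biophysicists use a laser to hold a motor-coated bead against a protein track. It may pull the same way again and again, yet reverse after being lifted and allowed to tumble. Probably the held bead barely rotates, so the same few motors do all the pulling.

Microscopists who time the fading of dim retinal fluorescence get longer lifetimes from whole cells than from small patches of pixels, possibly because sparse counts miss late photons. Both approaches pass the usual tests of fit. As with the bead, the discrepancy appears only when the procedure changes.

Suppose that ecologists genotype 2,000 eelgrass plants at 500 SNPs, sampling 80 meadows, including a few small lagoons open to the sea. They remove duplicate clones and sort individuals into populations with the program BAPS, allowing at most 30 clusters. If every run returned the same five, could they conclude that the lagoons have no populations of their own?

These runs would share their setup, and so could share an error. Rerunning is like recording another pull without lifting the bead, while finishing comfortably below 30 resembles passing a test of fit. Neither shows what another setup would give.

The mechanism here is peculiar to the software. Its cluster limit also caps how finely the sample is divided at the outset, and subtle groups missed then may stay missed. This happens with large microsatellite datasets and is worth suspecting with SNPs. Real lagoon populations could be written off.

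Before concluding anything, the ecologists should cluster whole meadows and note the best log marginal likelihood, the program's measure of support. Every arrangement of meadows is also an arrangement of plants, so with identical data and model, a lower plant-level score exposes a failed search. They should raise the limit through 100, 300, 500 and beyond, until the plant-level score at least equals the meadow score and climbs no further, and then see where the lagoons fall.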